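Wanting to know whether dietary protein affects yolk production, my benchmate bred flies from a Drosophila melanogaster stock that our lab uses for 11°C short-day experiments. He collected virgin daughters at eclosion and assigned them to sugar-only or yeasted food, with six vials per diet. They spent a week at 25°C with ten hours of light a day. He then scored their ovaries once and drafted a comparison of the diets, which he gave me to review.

Yolk incidence rises, falls and rises again when newly eclosed females remain near 11°C under short days. Arrest is deepest for a limited spell around week three, so an experiment on cold dormancy has to trace that spell in each strain before interpreting a lone dissection.

His females, however, spent their adult lives at 25°C. The stock's use in other experiments does not make these flies dormant, and neither do short days at that temperature. There is no cold-induced trough to search for, and his single dissection answers the question he asked.

I recommended finishing the analysis as drafted. For each vial, he should divide the number of females with a chamber of at least stage 8 by the number examined. He should then report the difference between diet means with a confidence interval, using the six vials per diet as replicates. The yeasted group doubles as a scoring check, because all should contain yolk after a warm week. A clear shortfall on sugar can be read as an effect of diet at seven days.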